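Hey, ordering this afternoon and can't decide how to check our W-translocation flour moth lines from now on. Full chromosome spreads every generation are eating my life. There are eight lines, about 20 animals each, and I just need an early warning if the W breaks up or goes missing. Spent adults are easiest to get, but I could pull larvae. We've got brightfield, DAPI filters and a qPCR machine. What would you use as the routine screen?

I'd screen sex chromatin in Malpighian tubules with orcein under brightfield. It takes minutes per animal, and in flour moths, changes to the W often show as a missing, smaller or fragmented W body. Adult tubules work, so use females as soon as they have laid, while they are still alive. Pull last instars if the adult tissue is poor or you want the result before breeding.

Order orcein, lactic acid, glacial acetic acid, ethanol and chloroform. Dissect in saline, fix for about a minute in Carnoy's (6:3:1 ethanol, chloroform and acetic acid, in the hood), stain for three to five minutes in filtered 1.5% lactic acetic orcein, and coverslip gently. DAPI is equally good if you already have it.

- Establish each line's baseline alongside one last round of spreads. Translocations, especially those carrying Z material, can already deform or fragment the body, so photograph each pattern and watch for changes at the same age and stage.

- Score 30 to 50 nuclei per female, with a wild-type female and a male in each batch. Sex the animals by anatomy, so that a female without a body isn't counted as male.

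- Make all 20 animals female if you can. That gives about a 95% chance of sampling a change carried by 14% of a line's females.

- Do spreads whenever the pattern, sex ratio or marker inheritance shifts, and every five or so generations regardless, because a translocated segment can be lost while the W body remains. A fragmented pattern turning into one neat body is a warning too.

qPCR is the better choice for a line whose baseline is too scattered to score, provided you have validated W markers and an autosomal reference. It only reports on the sequences you target, though, and misses breaks where both pieces are retained.

Keep each female's eggs separate until her slide is read, so you can drop a suspect family without losing the line.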